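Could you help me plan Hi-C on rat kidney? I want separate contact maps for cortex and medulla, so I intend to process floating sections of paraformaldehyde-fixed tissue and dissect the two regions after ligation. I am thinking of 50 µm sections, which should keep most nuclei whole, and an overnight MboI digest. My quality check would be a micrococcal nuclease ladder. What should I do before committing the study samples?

Hi-C reads come from restriction ends that are ligated to their neighbors, so your maps depend on MboI cutting well inside the tissue. In fixed mouse liver it cuts poorly above about 10 µm. Rat kidney may have another cutoff, which is a reason to check before using 50 µm. Your ladder cannot settle this, since micrococcal nuclease digests thick liver sections that MboI handles badly.

1. Fix a spare block, starting from the liver conditions of 1% paraformaldehyde at 17°C for 4 h, and quench with glycine.
2. Collect matched amounts of tissue as 10, 20 and 50 µm sections.
3. Lyse for 20 min on ice with 0.2% Tween-20. Give a full hour in 1.2% SDS at 65°C, then 15 min in 1% Triton X-100 at 37°C.
4. Incubate with MboI overnight at 37°C, reverse the crosslinks, and run the DNA next to undigested controls.

Plan on 8–10 µm, accepting some sliced nuclei. Move up only to a thickness that digests as well as 10 µm and also ligates into a sharp high-molecular-weight band.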